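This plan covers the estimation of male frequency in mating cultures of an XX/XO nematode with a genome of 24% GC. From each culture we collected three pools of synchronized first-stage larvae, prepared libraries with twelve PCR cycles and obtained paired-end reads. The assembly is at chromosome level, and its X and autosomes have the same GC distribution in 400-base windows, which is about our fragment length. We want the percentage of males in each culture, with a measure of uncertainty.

A hasty decision to correct these data, simply because the genome is AT-rich and the libraries were amplified, would undercount males. Dividing by a borrowed female baseline of 0.7 would turn a culture that is 60% male into one with no males.

Such low baselines can arise when the X is richer in AT than the autosomes, even by two percentage points, so that PCR removes more of its coverage. Here the GC distributions match at the scale of the fragments. Any loss of AT-rich fragments affects both sides of the ratio equally and cancels. We will therefore use the standard calculation.

1. Trim adapters, align the reads, remove duplicates and retain unique alignments, using identical settings for all libraries.
2. Calculate mean depth over uniquely mappable sequence, separately for the X and the combined autosomes.
3. Divide X depth by autosomal depth to obtain R for each pool.
4. Calculate the male fraction as m = 2(1 − R). Ratios of 1, 0.85 and 0.75 correspond to 0%, 30% and 50% males. This assumes equal DNA contributions, which is reasonable for synchronized larvae.
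5. Report each culture's mean and the standard error across its three pools.
6. Inspect depth along each chromosome for abrupt steps that might indicate assembly errors, and investigate any estimate well outside 0–100%.

The effect of amplification on coverage is not consistent between laboratories. As part of the final inspection, the analyst should confirm that R is similar in windows of lower and higher GC. This uses the existing reads, and no separate calibration experiment is planned.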